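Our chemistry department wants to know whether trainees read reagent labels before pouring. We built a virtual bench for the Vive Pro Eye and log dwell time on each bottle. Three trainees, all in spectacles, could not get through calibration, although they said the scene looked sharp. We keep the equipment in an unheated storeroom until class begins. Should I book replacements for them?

Invite those three back first. Spectacle frames can fold the headset's lower rubber flaps onto its lenses and hide the tracker's infrared illuminators, even while the scene looks sharp. A cold headset also invites fog. Replacing trainees fixes neither problem.

Bring the headset out early and let it warm until its lenses and the spectacles stay clear during wear. At every fitting, turn the flaps down away from the lenses, slide the headset on, and confirm that they stayed down. Calibrate with spectacles in place. After a failure, take it off, inspect the flaps and lenses, and try again. This advice comes from informal experience and will not rescue everyone, so note who passes on retry and keep their own contact lenses as a fallback.

Spectacles will still make gaze less accurate and precise. Show head-fixed targets at the labels' positions and depths, skip half a second, and measure the mean and standard deviation of angular error over the following second. Check each eye and look for frozen values. Size the label regions using pilot data that include spectacle wearers.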